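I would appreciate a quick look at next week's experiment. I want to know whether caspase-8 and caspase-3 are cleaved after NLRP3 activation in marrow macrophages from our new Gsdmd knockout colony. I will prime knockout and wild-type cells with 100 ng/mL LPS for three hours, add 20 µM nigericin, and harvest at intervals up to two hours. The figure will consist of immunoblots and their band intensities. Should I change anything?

Go ahead with nigericin. It causes trouble when these knockouts are classified by appearance, since it can make them look necrotic, probably through osmotic effects, while apoptotic caspases are active. That task favors 5 mM ATP and timing a caspase reporter against membrane leakage. Laboratories differ on the effect, so check both triggers if you ever score images.

Your readout is cleavage on a blot, which involves no judgment of shape. Collect cells together with supernatants, include LPS-only controls, probe both cleaved caspases, and compare equal culture equivalents across independent preparations.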